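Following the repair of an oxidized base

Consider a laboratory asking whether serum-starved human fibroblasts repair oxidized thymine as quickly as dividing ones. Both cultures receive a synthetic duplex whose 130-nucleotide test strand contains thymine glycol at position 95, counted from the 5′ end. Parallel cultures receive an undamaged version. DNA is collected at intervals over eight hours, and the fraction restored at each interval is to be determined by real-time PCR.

The usual design places a primer several bases short of the lesion so that the polymerase must copy through it. Its weakness is that thymine glycol stops synthesis incompletely. Every bypass yields a lesion-free copy that amplifies normally, and unrepaired material registers as several percent repaired.

Two choices do most to lower this background. First, the primer should span the lesion and terminate one nucleotide past it, at the position called +1. Here its penultimate base is an A facing position 95, and its final base faces 94. Far from carrying the enzyme over the obstacle, this arrangement delays damaged templates by some five to six cycles, perhaps by distorting the terminal pair. Second, the polymerase must be non-proofreading Taq. Proofreading enzymes reduce the delay to roughly one cycle.

Although +1 can be expected to outperform endings before or opposite the lesion, its generality across sequences is unproven. Test endings from −1 to +2 on pure damaged and undamaged DNA, and adopt the greatest separation compatible with efficient control amplification.

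Build the substrate so that its complementary strand cannot amplify, for instance by blocking the 3′ end and leaving out the other primer's site. Titrate template from 1 attomole to 1 femtomole, since too little invites false positives and too much amplifies during touchdown. Lower the annealing temperature from 64 to 60 °C over ten cycles, then hold it at 60 °C for thirty. Where separation remains inadequate, a single locked nucleic acid at the primer's 3′ end widens it, at the cost of slower amplification.

Measure a lesion-free reference amplicon on the same molecule and calculate as follows:

1. For every sample, ΔCt = Ct(test) − Ct(reference).
2. Next, ΔΔCt = ΔCt(sample) − ΔCt(undamaged control).
3. Assuming near-perfect doubling, apparent repair is f = 2^(−ΔΔCt).
4. Corrected repair is (f − b)/(1 − b), where b is the apparent repair of untreated damaged substrate.

Validate the assay with known mixtures and with NTH1 knockdown, which should reduce repair. Compare starved and dividing cells at the same passage, and remember that the result describes recovered synthetic DNA rather than chromatin.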